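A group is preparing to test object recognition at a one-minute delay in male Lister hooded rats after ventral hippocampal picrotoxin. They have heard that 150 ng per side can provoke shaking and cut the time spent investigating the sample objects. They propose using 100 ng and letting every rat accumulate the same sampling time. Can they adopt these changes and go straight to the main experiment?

No. Even 100 ng reduces sampling and can bring on shakes in most of these rats, and sometimes seizures, with no shock or water restriction involved.

Work backwards from the measurement. Preference, (novel − familiar)/(novel + familiar), depends on initial exposure, the animal's condition and recognition itself. Matching sampling addresses only exposure. Lowering the dose may improve the animal's condition, but also weakens the disinhibition under study. Both changes deserve a try, yet a deficit that disappeared would fit either fewer side effects or too little disinhibition. One that stayed, in rats free of signs, undersampling and hyperactivity, would most likely be genuine.

Each condition therefore needs its own measurement, particularly as findings vary from lab to lab. Compare the candidate dose with saline, count shakes and convulsions for half an hour, time exploration in both phases, and count line crossings. If the argument requires hippocampal dependence, counterbalance in dorsal muscimol at 500 ng per side, which weakens preference even after one minute.

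The group should pilot 100 ng before committing its cohort, and go lower if signs or undersampling show up.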